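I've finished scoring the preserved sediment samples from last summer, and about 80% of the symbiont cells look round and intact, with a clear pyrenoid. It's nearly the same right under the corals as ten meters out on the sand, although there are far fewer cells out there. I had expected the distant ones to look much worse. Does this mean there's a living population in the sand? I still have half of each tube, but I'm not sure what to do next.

There may be one, but shape alone can't show it. A round cell with a clear pyrenoid was structurally intact when preserved, and recently dead cells can look the same. Cells that break down also stop being recognizable and drop out of the count, which could give you about 80% everywhere. My best bet is a continuing supply from corals and fish feces that thins with distance, possibly alongside some residents. Free-living Symbiodiniaceae do occur in reef sand.

If your tubes are in 10% formalin, try trypan blue next. Symbionts fixed alive can still exclude it and stay golden-brown, while those already dead turn blue. Mix two parts 0.4% stain with three parts suspension for five minutes, then score brown/(brown + blue). This may not hold for other preservatives or after months of storage, so treat it as provisional. First check healthy, heat-killed and mixed symbionts fixed the same way, ideally stored as long. If they don't separate, stick with intactness.

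Either way, report intact cells per gram of dry sediment against distance, since abundance is your stronger result. Use a small portion to check identity against preserved coral symbionts, as other round algae have pyrenoids too. DAPI at about 1 µg/mL helps by showing the condensed dinoflagellate chromosomes. Note any dividing cells, though these could have arrived that way.

If the preservative was ethanol or a DNA buffer, use some for ITS2 sequencing and compare with nearby corals. Types found only in sand would suggest a separate community, while matching types would fit shedding. Formalin makes this much less reliable, so in that case keep what's left as vouchers.

To test for growth, which dye exclusion can't show, collect the top centimeter of fresh sand at 0, 1, 5 and 10 meters, with three to five replicates each. Keep it shaded at sea temperature, shake it in filtered seawater and pass it through 20 µm mesh. That day, stain a portion with SYTOX Green alongside a heat-killed control. Put the rest into serial dilutions in f/2 with about 5 mg/L germanium dioxide to suppress diatoms, at 26 °C on a 12:12 cycle, for four to eight weeks. Check in the morning, when cells tend to swim.

Growth of confirmed Symbiodiniaceae would show that the sand holds living cells, although no growth is inconclusive because many types resist culture. Showing that they are resident takes repeated sampling across seasons.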